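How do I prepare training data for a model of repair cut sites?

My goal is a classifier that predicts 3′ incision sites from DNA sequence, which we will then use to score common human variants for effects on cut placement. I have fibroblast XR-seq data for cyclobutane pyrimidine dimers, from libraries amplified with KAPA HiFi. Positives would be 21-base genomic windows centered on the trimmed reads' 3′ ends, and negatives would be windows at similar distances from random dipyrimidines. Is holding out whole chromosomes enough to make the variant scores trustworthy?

Best answer: No, because your labels may contain an error shared by every chromosome. KAPA HiFi can amplify fragments with no 3′ adapter when the primer lands on insert bases resembling the adapter's opening bases. The trimmer strips those off, so your window is centered too close to the lesion, with an adapter-like triplet immediately downstream. A classifier can learn that triplet, validate well, and give high scores to variants that merely create it.

Clean the labels before training.

1. Map with mismatches permitted. Choose lengths by multiplying each length's read count by its peak positional dipyrimidine frequency and cutting where the product collapses. Roughly 22–30 nucleotides is typical, but affected reads occur within that span too.
2. Record the three genomic bases following each read on its own strand.
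3. Separately for each length, find the share equal to the first three adapter bases. Divide it by chance, obtained by multiplying the three background base frequencies. Chance is around 1–2%, whereas affected short reads can match ten or more times as often. If you see no enrichment, no filter is needed.
4. Otherwise, delete all matching reads from the positives, including long ones. Do not recenter their windows, because you do not know where those fragments ended.
5. Delete negatives with that triplet in the same position. If you omit this, the model will learn that the triplet prevents cutting.
6. Examine two-base matches. Some excess may linger, but excluding them loses much real data for little benefit.

Next, use deamination to locate the dimers. Among reads with a single cytosine-to-thymine change and no other mismatch, plot its distance from the 3′ end for each length. Expect mostly 4–10 nucleotides, with any short-read pileup at 1–3 reduced by filtering.

Finally, inspect what the model learned. Any strong 3′ motif deserves scrutiny, particularly an adapter-like one. Leave variants that create or destroy the excluded triplet at that position unscored, since the filtered data say nothing about them.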